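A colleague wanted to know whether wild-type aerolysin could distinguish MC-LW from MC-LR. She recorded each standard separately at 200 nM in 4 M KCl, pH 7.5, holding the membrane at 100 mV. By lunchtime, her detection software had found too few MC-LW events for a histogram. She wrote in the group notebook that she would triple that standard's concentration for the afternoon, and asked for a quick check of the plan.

I would dilute instead. This pore catches microcystins readily and holds them for a long time, and MC-LW can cause persistent, two-level blockades even at 50 nM. An occupied pore yields few countable events, so adding more would probably make matters worse. Look at the raw current for steps and failures to reopen. Then restart with MC-LW at no more than 25 nM and MC-LR at about 50 nM. Record both at 160 mV, because MC-LW lingers too long at 100 mV. Once blockades have one level and clear properly, build the histogram by recording longer.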